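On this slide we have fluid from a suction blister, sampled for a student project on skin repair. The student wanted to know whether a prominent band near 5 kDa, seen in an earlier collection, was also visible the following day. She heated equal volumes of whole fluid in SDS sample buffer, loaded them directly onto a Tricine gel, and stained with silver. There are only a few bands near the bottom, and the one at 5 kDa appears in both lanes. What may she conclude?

She may conclude that a band of that apparent size is present on both days. So few bands would give us pause if these were filtrates prepared in urea alone. That procedure recovers peptides poorly, and we would extract again with RapiGest or trifluoroacetic acid before reading the pattern. But she loaded whole fluid, so there was no filtration step in which to lose anything. She can read the gel against its size markers as usual and record her observation, remembering that position alone does not establish the band's identity.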